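Can a genetic switch fire without its trigger? In mouse mammary glands, a cell-marking system meant to require doxycycline can label cells during pregnancy without it, probably through a leaky promoter. Those cells then get assigned the wrong ancestry. Whenever a source is believed inactive, its output tends to be credited to something else.

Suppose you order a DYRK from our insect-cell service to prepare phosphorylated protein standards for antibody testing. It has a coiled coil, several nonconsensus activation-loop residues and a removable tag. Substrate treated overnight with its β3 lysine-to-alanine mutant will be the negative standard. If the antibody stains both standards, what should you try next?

Here too, a blank depends on something being fully off, although even slow activity leaves marks that accumulate. The mutant corresponds to the uninduced switch, and phosphate to the lasting label. With that unusual loop, your negative standard may really be phosphorylated, and you could reject a good antibody as nonspecific.

Ask us for a mutant panel before replacing the antibody. The lysine mutant of at least one divergent DYRK is about half active. It is also strongly dominant negative, whereas much less active variants may not be, so cell data cannot select your control. Request activation-loop and catalytic-aspartate substitutions too, plus a mock purification. Compare equal amounts with wild type in linear reactions, then remake the standard with a near-background mutant, checking that it still matches the mock overnight.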